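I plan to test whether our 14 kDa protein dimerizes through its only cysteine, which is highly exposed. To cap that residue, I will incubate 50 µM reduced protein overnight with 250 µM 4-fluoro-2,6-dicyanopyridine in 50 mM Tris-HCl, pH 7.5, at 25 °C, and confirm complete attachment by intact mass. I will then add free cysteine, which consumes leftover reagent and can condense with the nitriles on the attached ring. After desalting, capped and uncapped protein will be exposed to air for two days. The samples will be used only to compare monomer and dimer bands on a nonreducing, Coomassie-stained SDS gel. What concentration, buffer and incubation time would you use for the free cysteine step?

We could reach for a few millimolar cysteine at pH 7.5 for an hour or so, but we should first ask what it buys us. The gel only requires that the protein thiol stay blocked for two days.

The cap is an aryl thioether on a very electron-poor pyridine. The ring nitrogen and nitriles that made fluoride easy to displace also activate that carbon toward another thiolate. Excess cysteine could therefore take the ring off and regenerate the protein thiol, particularly at such an exposed site. Nitrile condensation might outrun that exchange, but nothing here guarantees it, and our mass confirmation would have come before any loss. Freed protein could then dimerize or form a mixed disulfide with cysteine, confusing the comparison either way.

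Do we need cysteine to remove leftover reagent? We have about 250 − 50 = 200 µM of a small molecule remaining, and we are already desalting. Do we need the nitriles converted? The sulfur is blocked regardless, and the condensation adds nothing to a Coomassie readout. Could intact nitriles crosslink the protein? Their favored partner is a free N-terminal cysteine, and our only cysteine is capped, while lysines should react negligibly at this pH.

So we should use no free cysteine and skip that incubation. Once intact mass shows complete attachment, we desalt thoroughly into 50 mM Tris-HCl, pH 7.5, without reductant, treat the uncapped sample identically, and expose both to air at the same protein concentration.

If the dimer is a disulfide through this residue, we expect a band near 2 × 14 = 28 kDa in the uncapped sample and essentially only monomer in the capped one. Cap loss is an inferred risk, but we can be confident that the step is unnecessary. Our one precaution is to add 20 mM N-ethylmaleimide to both samples shortly before the nonreducing SDS buffer, so that disulfides do not form during denaturation.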